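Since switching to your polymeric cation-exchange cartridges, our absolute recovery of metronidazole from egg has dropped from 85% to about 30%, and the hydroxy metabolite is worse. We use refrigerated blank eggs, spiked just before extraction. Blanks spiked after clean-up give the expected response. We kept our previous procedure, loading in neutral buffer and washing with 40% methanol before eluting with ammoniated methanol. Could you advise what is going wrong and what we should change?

The most likely cause is the neutral load. Metronidazole is a very weak base, with a pKa of about 2.5, so at neutral pH it is uncharged and held only by weak reversed-phase retention. It then escapes during loading or in the 40% methanol wash, and the more polar hydroxy metabolite is lost even more readily. Your post-clean-up spikes rule out ion suppression.

For a 60 mg cartridge, condition with 2 mL each of methanol and 0.1 M hydrochloric acid. Evaporate any organic extraction solvent, take up the extract in the same acid, and check that the pH is about 1 to 1.5, because egg buffers strongly. Load at around 1 mL/min, wash with 2 mL of the acid and then 1 mL of water containing no more than 5% methanol, and dry briefly. Elute with two 2 mL portions of fresh 5% ammonia solution in methanol, and evaporate at 40 °C or below.

To confirm, run a spiked extract by each procedure and analyse the flow-through, washes and eluate separately. If analyte still breaks through on loading, reduce the salt or sample amount, or use a larger bed. If it appears in no fraction, try further elution with fresh reagent and check for evaporation losses.

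Should recovery remain low, send us those results and the lot number, and use your previous cartridges meanwhile.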